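The oldest neurons in a young mouse's cortex stay almost entirely unmarked after small tracer injections into descending pathways. Anyone who files all unmarked neurons as projecting within the forebrain therefore misclassifies a whole cohort, and may get the developmental sequence backwards.

Next, consider a dish transfected with four plasmids at once. Many cells that show one product lack detectable amounts of another, and nobody knows why. Counting them all as fully equipped understates what a fully equipped cell produces. These cases have no known common mechanism, but both take an uneven reach to be complete.

Exercise.

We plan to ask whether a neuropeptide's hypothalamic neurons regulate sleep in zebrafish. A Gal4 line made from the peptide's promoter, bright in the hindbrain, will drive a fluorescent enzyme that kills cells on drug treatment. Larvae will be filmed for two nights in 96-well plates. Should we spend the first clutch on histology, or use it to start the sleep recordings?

Solution. The design presumes that a tool arrives in every intended cell. Any that escape go on working, which shrinks the measured effect. Hypothalamic neurons could be the overlooked cohort, and hindbrain brightness the one plasmid trusted to speak for the others. Normal sleep might then wrongly exclude a role for them.

Begin with histology. Whether this fish line has gaps is unknown, but flies give reason to look. One sNPF-GAL4 line labels the mushroom bodies reliably yet rarely marks sNPF-containing clock neurons, probably through incomplete gene regulation. Where peptide maps predict four and two cells per hemisphere in two groups, expect about zero in females and under 0.5 each in males, even with a strong, antibody-stained reporter. So stain larvae for the peptide at the treatment age, score the enzyme in each hypothalamic cell, and change lines if few carry it.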